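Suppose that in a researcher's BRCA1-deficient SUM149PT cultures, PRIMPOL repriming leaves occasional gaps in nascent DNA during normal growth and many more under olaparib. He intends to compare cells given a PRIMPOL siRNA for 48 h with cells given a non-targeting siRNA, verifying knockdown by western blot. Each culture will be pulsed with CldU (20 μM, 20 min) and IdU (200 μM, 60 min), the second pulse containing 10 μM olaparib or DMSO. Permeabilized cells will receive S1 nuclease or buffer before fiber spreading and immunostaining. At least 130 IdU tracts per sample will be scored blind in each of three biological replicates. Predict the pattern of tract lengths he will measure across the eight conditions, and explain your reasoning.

I'll follow the IdU from the fork to the slide. It enters nascent DNA for an hour, and when PRIMPOL reprimes, it leaves a gap too small to resolve by microscopy. The intact template holds the molecule together, so buffer-treated tracts look continuous. S1 cuts that exposed template, and the DNA beyond the cut separates during spreading. The IdU still attached to CldU is therefore shorter.

Where does the rest go? It becomes detached IdU-only fragments or is lost, and a cut near the label junction can remove a fork from scoring altogether. That could understate the damage, but hiding it would require nearly all cut tracts to become unscorable. Olaparib arrives only with IdU, and its gaps should be spread across a long tract, so I expect plenty of shortened two-colour fibers. Those CldU-linked tracts are the ones I'd measure.

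I also wonder whether the siRNA could change fork speed through unintended targets, which a western blot wouldn't exclude. However, each culture has its own buffer control, and a speed change affects both halves. To mimic loss of S1 sensitivity, an off-target effect would have to suppress gaps itself or shorten tracts so drastically that they rarely contained one. That is much less likely than the intended effect, although attributing a small speed change to PRIMPOL would be less secure.

With non-targeting siRNA and DMSO, I therefore expect baseline lengths in buffer and slight shortening with S1. With non-targeting siRNA and olaparib, buffer tracts will probably be longer than baseline, since PARP inhibition favours repriming over fork reversal, and S1 will produce much the largest drop, probably to below baseline. With PRIMPOL siRNA and DMSO, both buffer and S1 tracts should be near baseline. With PRIMPOL siRNA and olaparib, buffer tracts should lose much of the lengthening, and S1 tracts should nearly match them, with any residual shortening reflecting incomplete knockdown or PRIMPOL-independent gaps.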